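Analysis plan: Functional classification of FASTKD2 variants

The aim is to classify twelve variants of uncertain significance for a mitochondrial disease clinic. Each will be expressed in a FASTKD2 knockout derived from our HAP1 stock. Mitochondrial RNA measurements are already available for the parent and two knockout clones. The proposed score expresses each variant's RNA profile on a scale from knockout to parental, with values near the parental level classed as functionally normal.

Scoring requires a parent that expresses FASTKD2. Some HAP1 stocks do not, although laboratories disagree, and an inactive variant could then match the parent and appear normal. We will therefore first assay all six FASTK members in our stock by RT-PCR and immunoblot, including enriched mitochondria, against expressing controls such as 143B. If FASTKD2 is absent, we will change lines or score variants between empty vector and normal FASTKD2, provided those controls differ. We will remeasure the family in knockout and complemented cells, since rises or falls in relatives could affect scores.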